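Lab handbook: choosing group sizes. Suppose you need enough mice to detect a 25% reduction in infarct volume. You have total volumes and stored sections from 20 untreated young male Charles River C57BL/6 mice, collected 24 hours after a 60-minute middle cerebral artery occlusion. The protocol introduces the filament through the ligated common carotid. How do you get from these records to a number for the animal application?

1. Have the sections scored blind for hippocampal and thalamic infarcts before calculating anything. Closing the common carotid, even temporarily, can also infarct the posterior cerebral artery territory. Affected mice have roughly double the lesion volume and worse deficits, so a pooled standard deviation may include avoidable variation. Results differ between labs, which is why you need your own count.
2. Review early deaths and exclusions, because surviving mice may understate the problem. If you find no posterior infarcts, keep the surgery, continue monitoring for a low rate, and go to step 8.
3. If you find them, randomize pilot mice between the existing surgery and steps 4–6. Allow for training and 10–15 extra minutes per mouse.
4. Expose the pterygopalatine artery, for example by retracting the hyoid rostrally and dividing the occipital artery. Tie it temporarily, because collateral flow weakens ischemia when both it and the carotid are open.
5. Insert a filament with a 1.5 mm coating through the external carotid. A 0.23 mm tip suits 20–26 g mice. A 4 mm coating can cause posterior infarcts despite an open carotid, probably by blocking the posterior artery's origin.
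6. Leave the common carotid open throughout occlusion, so that it supplies the posterior territory. Confirm a cortical flow drop of more than 80% by laser Doppler. Withdraw the filament and release the tie at 60 minutes.
7. Switch if posterior infarcts become rarer and the flow criterion is still met. If they persist, examine filament depth, carotid patency and the posterior artery's connection to the basilar artery.
8. Calculate approximately n = 16s²/d² per group, for 80% power at a two-sided 5% level. Here s is the standard deviation and d is 25% of the untreated mean. Take both from the surgery you will actually use, add an allowance for losses, and request that number.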